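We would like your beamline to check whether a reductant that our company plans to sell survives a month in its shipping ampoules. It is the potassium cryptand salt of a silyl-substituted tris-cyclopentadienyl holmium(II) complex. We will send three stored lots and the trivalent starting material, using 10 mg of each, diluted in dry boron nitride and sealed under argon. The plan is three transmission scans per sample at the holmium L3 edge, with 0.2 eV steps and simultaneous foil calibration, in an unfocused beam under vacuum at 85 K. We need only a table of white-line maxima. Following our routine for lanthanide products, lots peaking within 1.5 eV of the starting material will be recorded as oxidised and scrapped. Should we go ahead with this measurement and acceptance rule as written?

The rule assumes that divalent holmium peaks well below trivalent holmium. Shifts of roughly 7 to 8 eV are expected for europium or ytterbium, where the added electron enters the compact 4f shell and strongly screens the core hole. The question is whether this complex would behave similarly.

Handling could erase a real difference, but dry boron nitride and sealing under argon largely answer concerns about oxidation. An unfocused beam at 85 K makes beam damage unlikely, and the simultaneous foil corrects energy drift. The cryptand sequesters potassium and should leave the holmium edge alone.

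The cyclopentadienyl ligands are harder to dismiss. Three such rings create a trigonal field that lowers the 5d orbital along the threefold axis enough to accept the added electron. The divalent complex is therefore best described as 4f¹⁰5d¹ rather than 4f¹¹, while the starting material is 4f¹⁰. With the same 4f count, and only weak extra screening from the diffuse 5d electron, their white lines should lie within about 1 eV of each other.

An intact lot would then fall inside the 1.5 eV rejection window. Success with other lanthanide products offers no protection against this. Nor would tightening the window be dependable, since the white line is several electronvolts wide and partial oxidation would move its maximum by only a fraction of an already small shift, comparable to the step size.

The 5d electron does, however, give intense, broad visible absorption that the trivalent material lacks. That provides a much more direct measure of surviving reductant.

The measurement and rule should not go ahead as written. It is very likely that good and oxidised lots alike would be scrapped, although the exact shift is uncertain and the actual shelf life remains unknown. Instead, assay weighed portions of each lot by quantitative UV-visible spectroscopy against freshly prepared divalent salt and the starting material, and base acceptance on the fraction of divalent absorption retained. Use cold, rigorously dry solvent in sealed cells and read promptly, because decay after dissolution could be mistaken for failure in the ampoule.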